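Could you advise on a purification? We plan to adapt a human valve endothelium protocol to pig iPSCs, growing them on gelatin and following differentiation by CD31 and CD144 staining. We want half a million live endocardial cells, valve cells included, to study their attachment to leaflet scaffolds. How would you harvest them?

Your only evidence of identity is a marker pair carried into a new system. Other populations sharing it would be harvested under the wrong name. Astrocyte beads, similarly, capture myelin-lineage cells from juvenile mouse brain, probably because some display the same antigen.

In human valve cultures, vascular endothelium shares both your markers. I'd suspect that in pig too, so you could overcount endocardium and partly measure vessel-cell attachment.

Try the human live sort: within CD144+ cells, keep LEPR+ CLDN5− and exclude CLDN5+. Don't use NPR3, which in humans marks chamber endocardium but misses valve endothelium. First confirm that your antibodies recognise unfixed pig cells, using vascular cells as the CLDN5 control. Seed scaffolds only once qPCR shows more ADGRG6 and less PDGFB in the kept fraction.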